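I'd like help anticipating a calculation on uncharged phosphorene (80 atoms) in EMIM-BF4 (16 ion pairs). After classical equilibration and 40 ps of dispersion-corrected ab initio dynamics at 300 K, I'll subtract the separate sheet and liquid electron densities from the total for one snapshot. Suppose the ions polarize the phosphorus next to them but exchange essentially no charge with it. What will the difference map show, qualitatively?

Let's size the cell first. Eighty phosphorus atoms cover roughly 3 nm², and 16 ion pairs fill about 4 nm³, giving only 1.3 nm of liquid. Most ions therefore touch the sheet or its periodic image. They diffuse roughly 1 Å in 40 ps, so we are seeing one local arrangement.

Could neighbouring cations and anions cancel each other's fields? A bare charge 4 Å away gives about 0.9 V/Å. Even if cancellation and screening leave a few tenths of that, a phosphorus polarizability near 4 Å³ gives dipoles of several hundredths of an e·Å, which we can readily plot. Pauli repulsion also displaces density at close contacts, but that adds local features without requiring transfer.

With both fragments frozen at their snapshot positions in the same cell, we should see patchy, paired lobes of accumulation and depletion concentrated at the interface. Phosphorus electrons shift toward nearby EMIM cations and away from BF4 anions, with compensating lobes within the sheet and generally weaker ones on the contacting ions. Contours around 10⁻⁴ to 10⁻³ e/bohr³ should show them. The map will be clearly nonzero, yet gains and losses will nearly cancel over the sheet and over the liquid separately.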